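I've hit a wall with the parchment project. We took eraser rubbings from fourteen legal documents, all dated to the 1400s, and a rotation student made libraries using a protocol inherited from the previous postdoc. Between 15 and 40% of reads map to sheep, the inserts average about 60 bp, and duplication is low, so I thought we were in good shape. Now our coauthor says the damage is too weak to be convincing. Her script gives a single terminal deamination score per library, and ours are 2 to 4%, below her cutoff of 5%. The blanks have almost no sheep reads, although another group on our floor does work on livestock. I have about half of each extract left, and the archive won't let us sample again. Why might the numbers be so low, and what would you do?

My best bet is that the DNA is authentic and the protocol or score understates its damage. A universal 5% cutoff is a poor test for parchment. I'd consider these causes in order:

1. The protocol may hide damage. UDG or USER removes uracils, and polymerases such as Q5 or Phusion stall at them. Check the student's notebook, especially for the enzyme that first copied the inserts.

2. Damage may really be low, which is plausible after only 600 years of dry storage. Expect a small but smooth rise towards the ends.

3. The score may dilute the signal by averaging a damaged end with a flat one, or using clipped reads. Realign without soft clipping and plot C-to-T and G-to-A at each end with mapDamage.

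4. Modern sheep contamination is least likely given your blanks. Compare mitochondrial haplotypes and sex across documents, and against any sheep your neighbours handle. Different individuals, each with one haplotype, argue strongly against a shared contaminant.

Do those checks before spending any extract. If the protocol suppresses damage, use about a quarter of what remains from two or three samples to make untreated libraries with a uracil-tolerant polymerase, alongside a blank and a known ancient control. A million reads each is plenty. Agree with your coauthor beforehand that, if damage stays low, the curves and distinct individuals can serve as authentication.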